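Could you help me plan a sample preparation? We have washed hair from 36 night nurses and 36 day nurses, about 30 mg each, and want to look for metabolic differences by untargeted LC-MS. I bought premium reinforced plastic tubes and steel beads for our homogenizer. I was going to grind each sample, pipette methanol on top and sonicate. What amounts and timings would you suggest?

Peaks in a run like yours come from everything the methanol touches, including the tube. Steel beads score the wall during grinding, and solvent pulls contaminants from that surface, even with premium tubes. Those that elute alongside your metabolites can weaken their ionization, which no blank filter reverses. My main change is therefore to get the powder into a fresh tube while it is still dry.

First, give the grinding tubes three methanol rinses, and give the beads three washes in water followed by three in isopropanol. Let both dry fully. Hold the hair under vacuum until its mass is steady, roughly five hours. Snip it short and grind it dry with three beads for about 30 seconds. On spare hair, find the shortest time at which blank-filtered feature counts stop rising.

Next, tare a clean tube, tap in the powder without the beads, and record the mass. Abandon whatever clings, because scraping or rinsing would bring contaminants along. You will divide each intensity by this mass, so if 30 mg of hair yields 23 mg of transferred powder, divide by 23.

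Now add 1 mL of methanol, sonicate in an ice bath for an hour, and spin until clear. Take the same supernatant volume from each sample into a clean tube and vacuum-evaporate at room temperature. Redissolve in 100 µL of 1:1 acetonitrile and water and load into glass inserts. Use a pooled extract to choose an injection volume that maximizes features with little saturation.

Run blanks through everything, including grinding and a mock transfer, and keep features reaching at least three times the blank. Support for transferring is still slim, so also extract some blanks in their grinding tubes and compare total signal and feature counts. Blanks may not wear like loaded tubes, so check the nurses' spectra for polymer series as well.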